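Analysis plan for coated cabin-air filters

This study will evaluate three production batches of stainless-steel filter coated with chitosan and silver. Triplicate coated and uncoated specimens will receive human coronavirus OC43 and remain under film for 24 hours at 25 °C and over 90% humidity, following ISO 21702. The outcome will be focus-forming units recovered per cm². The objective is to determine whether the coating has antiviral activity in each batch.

Each run will also include three sterile plastic dishes, inoculated and incubated identically, and additional uncoated specimens recovered immediately. The plastic is needed because uncoated steel filter reduces recoverable OC43 by approximately 4.5 log under these conditions, while natural decay is below 1 log. A coated specimen can thus score zero or less against steel while retaining hundreds of times less virus than plastic.

Four differences in mean log₁₀ titre per cm² will be calculated:

- Immediate recovery minus plastic will estimate natural decay.
- Plastic minus uncoated will estimate the substrate's effect.
- Uncoated minus coated will be the standard reduction and primary endpoint.
- Plastic minus coated will estimate the whole article's reduction and be declared a departure from ISO 21702.

Both references will be presented wherever they diverge. A near-zero primary endpoint will be reported as no demonstrated improvement over steel, and will not be taken as evidence of an inactive coating. The reduction against plastic will not be attributed to the coating alone. A batch will be credited with a wet-contact benefit only if its titre is below that of uncoated filter by more than replicate variation explains.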